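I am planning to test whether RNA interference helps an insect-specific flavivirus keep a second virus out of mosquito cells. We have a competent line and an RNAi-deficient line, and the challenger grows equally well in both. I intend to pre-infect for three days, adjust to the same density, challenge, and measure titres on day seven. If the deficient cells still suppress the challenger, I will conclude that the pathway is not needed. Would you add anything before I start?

Add viability measurements through day seven, because your conclusion depends on them. In deficient cells, the first virus can start causing damage around your challenge day and remove more than half the viability signal. Dying cells mimic exclusion despite matched densities and agreeing challenge-only titres.

1. Run first-virus-only and mock wells for both lines, with microscopy and MTT through harvest. Relative viability is 100 × infected signal / that line's mock signal.
2. Present it alongside log10(challenge-only titre / pre-infected titre), marking titres near the detection limit.
3. Call the pathway unnecessary only if suppression persists while both lines remain comparably healthy. Otherwise its role is unresolved, since damage could disguise lost exclusion.
4. Try an unrelated challenger. Suppression only in injured cultures points to a nonspecific cause.
5. Make competent cells your main model, and add persistently infected cultures that have regained normal growth. Their lower virus output also affects the comparison.

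Evidence for this problem is correlational and rests on little beyond one virus, so pilot the first step before committing to the full experiment.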